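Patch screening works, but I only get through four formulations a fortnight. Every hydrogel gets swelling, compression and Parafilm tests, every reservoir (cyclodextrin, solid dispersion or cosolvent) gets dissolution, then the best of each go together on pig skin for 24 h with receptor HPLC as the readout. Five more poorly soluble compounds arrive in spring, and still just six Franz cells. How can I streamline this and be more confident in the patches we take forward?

I'd test hydrogel and reservoir together earlier, without skin, and save the Franz cells for confirmation. The separate winners may not make the best pair, since drug can precipitate as its solubiliser dilutes, and reservoirs can change how a gel swells or holds together. For example, Gantrez/PEG needles can pass dry tests yet shed their tips in skin under reservoirs rich in HP-β-cyclodextrin, so start those reservoirs on PVA/PVP crosslinked with citric acid.

Characterise each hydrogel once, settle on two or three, and then just check swelling and Parafilm insertion per batch. For each new compound, use a small solubility screen to choose two reservoirs and a receptor medium that maintains sink conditions.

Next, push arrays through Parafilm, add the reservoirs and support them over medium in vials or six-well plates at 32 °C. Run triplicates, sampling at about 2, 6 and 24 h. Drop pairs that deliver poorly, grow crystals or lose needles. Before spring, try this on past good and poor performers to see whether it reproduces their skin ranking. If it doesn't, use it only to reject outright failures.

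Put the best two per compound on skin, three cells each, and repeat the winner on another pig alongside a reference patch. That's about ten runs for all five compounds. For these finalists, inspect the needles and unwiped skin under magnification at 24 h, and reject any pair that leaves tips behind. Add a mass balance too, because receptor HPLC alone can't distinguish drug stuck in the gel from drug held in skin.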